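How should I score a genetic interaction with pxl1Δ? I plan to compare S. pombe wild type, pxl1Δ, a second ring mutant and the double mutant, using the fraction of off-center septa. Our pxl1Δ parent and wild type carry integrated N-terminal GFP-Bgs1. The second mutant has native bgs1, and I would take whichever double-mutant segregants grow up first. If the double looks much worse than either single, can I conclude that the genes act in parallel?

Sort out the bgs1 alleles first. GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ, so your single-mutant baseline will probably be too mild. A double mutant that inherits native bgs1 could then look enhanced simply through losing that rescue. Tagging all four genotypes is no guarantee either, because the effect of a fusion depends on the mutant carrying it.

Recover all four genotypes with untagged Bgs1, keeping several independent isolates of each. Stain early log-phase cultures with 50 μg/ml Calcofluor White. For each singly septated cell, measure length L and the distance d from the septum to the nearest tip, then calculate percent offset as 100 × (L/2 − d)/L. Report the fraction above 10%, and tally multiseptated cells separately.

Expect roughly a third of pxl1Δ septa to pass that threshold, against essentially none in wild type. That is a substantial defect before you add any second mutation. Calculate the expected double-mutant phenotype from the untagged singles, and argue for parallel roles only if the untagged double clearly exceeds it.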